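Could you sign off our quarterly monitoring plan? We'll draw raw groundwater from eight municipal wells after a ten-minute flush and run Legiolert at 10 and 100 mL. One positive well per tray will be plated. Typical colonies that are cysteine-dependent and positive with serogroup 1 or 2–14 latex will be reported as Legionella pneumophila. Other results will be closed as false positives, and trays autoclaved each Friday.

One step closes cases solely because they depart from the expected description. Such a step loses the real exceptions, and since only conforming cases survive, it seems to vindicate itself. In drug screening, keeping only receptor models that reproduce a known binding pose can likewise throw away the best performer.

Your expected pose is the cysteine and latex profile, and the cost would be a contaminated supply reported as negative. Having two tests is little protection, because some groundwater L. pneumophila fail both. They grow slowly and sparsely without cysteine, subculture included, and react with neither latex. Nobody knows why.

I'll sign once typical colonies with that pattern are entered as "presumptive L. pneumophila, identification pending" and their trays kept. Run mip qPCR on the well fluid, or MALDI-MS in duplicate, requiring at least one score above 2.00. Either confirms, though you should seek agreement above an action level. If neither does, test the other positive wells at both volumes before closing the result.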